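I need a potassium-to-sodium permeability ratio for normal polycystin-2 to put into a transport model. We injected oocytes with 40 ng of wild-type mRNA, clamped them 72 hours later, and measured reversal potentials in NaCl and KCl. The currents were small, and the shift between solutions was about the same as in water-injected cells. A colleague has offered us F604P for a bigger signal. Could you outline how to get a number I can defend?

Your present shifts probably describe the oocyte's own conductances. The essential change is to wait seven days, because wild-type current can be undetectable at days 3–5 even with 90 ng. Decline F604P, which differs beyond gating and can even respond to polycystin-1 in the opposite direction.

1. Inject 90 ng of wild-type mRNA as 50 nL at 1.8 µg/µL. Prepare water controls and generous spares. Also inject the dominant-negative pore mutant D643K, both alone and 1:1 with wild type.
2. Culture for a week. ND96 with antibiotic at 16–18 °C is conventional, though not validated for this purpose.
3. In the first batch, try 30, 60, 90 and 120 ng on days 5 and 7. Choose a condition with healthy cells and current clearly above age-matched controls. This matters because the schedule comes from a single laboratory, which shook its oocytes continuously.
4. Use buffered 100 mM NaCl without added calcium, which would reduce the current. Hold at −50 mV, step from −100 to +100 mV in 20 mV increments for 400 ms, and measure at the end.
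5. Rule out leak and endogenous current. Above all, D643K should suppress the signal while leaving background unchanged on its own. Scaled curves should show slight outward rectification, with the decaying control current diverging above about +25 mV. Confirm surface protein by staining an extracellular tag without permeabilizing.
6. Measure reversal in 100 mM chloride salts of K⁺, Na⁺, Ca²⁺ and NMDG⁺, expecting roughly −4, −11, −36 and −51 mV. Potassium should enlarge inward current and straighten the curve. Include 10 µM T16A(inh)-A01, which only partly blocks calcium-activated chloride current.
7. Calculate P_K/P_Na = exp[F(E_K − E_Na)/RT]. At room temperature, a 7 mV shift gives about 1.3.

Label this as an overexpression value in your model, since it does not establish behavior in cilia or endoplasmic reticulum.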